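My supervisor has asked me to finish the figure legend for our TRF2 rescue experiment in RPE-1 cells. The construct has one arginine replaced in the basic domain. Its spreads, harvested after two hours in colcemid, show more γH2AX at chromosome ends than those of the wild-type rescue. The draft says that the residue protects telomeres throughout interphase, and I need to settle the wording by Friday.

What catches my eye is that the mutation lies in the basic domain, which helps set how long arrested telomeres stay protected. Two-hour spreads stand in for interphase only while that period remains near four hours. Some substitutions there apparently shorten it, though I cannot assume ours does.

I will compare telomeric foci in untreated mutant and wild-type rescue nuclei, with unrescued knockdown as my positive control. A mutant excess would support the draft. If both rescues suppress nuclear foci equally, I will write that the data indicate accelerated mitotic deprotection.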